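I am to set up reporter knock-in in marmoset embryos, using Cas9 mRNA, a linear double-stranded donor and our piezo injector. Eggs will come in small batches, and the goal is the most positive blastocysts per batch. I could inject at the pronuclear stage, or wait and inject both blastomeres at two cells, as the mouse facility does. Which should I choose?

My main reason to wait is that waiting works in another animal. But an optimum belongs to the system in which it was found, and without knowing what creates it, I can't tell whether it will travel.

This one doesn't seem to reach cynomolgus monkeys. Their zygotes outperform 2-cell embryos by a wide margin, and going on to four cells, closer to genome activation, is worse still. That is unexplained and rests on little evidence. Marmosets are also quite distant from macaques, so I can only suspect that waiting would waste my scarce eggs.

I'll start with zygotes, injecting 1–3 pl when I see two pronuclei. Later injection will have to beat zygotes from the same collections before I switch. My effort is better spent on transient POLQ knockdown, which reduces competing end joining and helps in both mice and macaques. I'll try CasRx mRNA at 100 ng/µl with three or four marmoset POLQ guides at 50 ng/µl each. If it helps here, it should give more positive blastocysts per injected embryo than control guides across at least three split collections.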